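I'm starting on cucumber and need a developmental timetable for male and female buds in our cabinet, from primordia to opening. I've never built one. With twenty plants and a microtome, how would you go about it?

I'd follow live buds to relate length to time, then section others to relate length to stage. First check that your cultivar is monoecious, since many produce almost no males.

- Keep eight plants for timing. Tag about 20 buds of each sex and measure daily until opening, recording node and temperature. Remove young fruit, which suppress later flowers.
- Sample the other twelve, taking five buds per sex in each of about eight size classes.
- Fix overnight in FAA, embed in wax, cut lengthwise at 8 µm and stain with toluidine blue.
- Score stamens and carpels separately in each bud and plot both against length, since a slowly changing feature in one organ may span several stages of the other.
- For primordia, sow extras and section shoot tips every two days from cotyledon expansion, comparing the same nodes to estimate ages.

Use the stages of Bai and colleagues (2004), expressed as days before opening. The sexes look alike initially, so those stages will be shared.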